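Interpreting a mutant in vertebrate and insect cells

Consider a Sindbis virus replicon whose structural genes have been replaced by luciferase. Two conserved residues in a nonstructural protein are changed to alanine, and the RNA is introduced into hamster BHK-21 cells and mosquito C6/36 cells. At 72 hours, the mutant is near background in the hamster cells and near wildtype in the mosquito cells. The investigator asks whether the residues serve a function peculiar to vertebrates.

That question must wait until the RNA in the mosquito cells has been sequenced. Error-prone copying can restore wildtype sequence, which may dominate by 48 to 72 hours even though replicons cannot spread. A requirement in both hosts then appears to belong to one.

Harvest RNA with each reading from 4 to 72 hours. After DNase treatment, amplify across the substitutions by RT-PCR, including a control without reverse transcriptase, and sequence the products beside the input. At every changed base, calculate:

Wildtype fraction = wildtype peak height / sum of peak heights.

Sanger traces can miss fractions below 10 to 20 percent. Unreplicated input can also conceal revertants, so use later samples if RNA barely exceeds the polymerase-dead control.

A rising fraction means that the mutation is costly in mosquito cells as well, and luciferase no longer measures its fitness. Confirm this with a newly isolated, verified clone, since contamination is a serious alternative when several bases must revert. Tolerance requires a stable sequence throughout the replicon and early kinetics like those of wildtype.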